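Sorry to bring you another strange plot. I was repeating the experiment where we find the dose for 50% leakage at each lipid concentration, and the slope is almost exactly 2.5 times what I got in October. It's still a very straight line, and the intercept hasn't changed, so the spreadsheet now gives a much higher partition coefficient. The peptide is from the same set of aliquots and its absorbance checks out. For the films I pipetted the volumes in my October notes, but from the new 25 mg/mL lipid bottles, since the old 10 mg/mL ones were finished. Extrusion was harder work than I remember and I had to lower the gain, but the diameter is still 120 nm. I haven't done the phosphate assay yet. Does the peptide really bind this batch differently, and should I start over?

There's no sign that the peptide binds differently, and you don't need to start over. You pipetted the same volumes from 25 mg/mL bottles instead of 10 mg/mL ones, so the films contained 2.5 times as much lipid as your spreadsheet assumes. That matches the change in slope, and it also explains the harder extrusion and the lower gain.

In this plot, the slope is the bound peptide per lipid at 50% leakage, and the intercept is the free peptide concentration. Understating the lipid by 2.5 times inflates the slope by that factor and leaves the intercept alone. Since the partition coefficient comes from slope divided by intercept, it is inflated by the same amount. The diameter is set mainly by the filter, so 120 nm is what you'd expect.

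Multiply this run's lipid concentrations by 2.5 and refit, keeping the original values and a note of the correction. The slope and partition coefficient should land almost exactly on October's, which means you have reproduced the result with new lipid over a higher concentration range.

Do the phosphate assay on the remaining vesicles before quoting final numbers, since recovery from extrusion and dye removal varies. Dilute the sample 2.5 times more than usual to keep it within the standards, and use the measured concentration in the final fit. If October's concentrations were only nominal, a small remaining difference wouldn't be surprising. If no vesicles are left, use the calculated correction and label it as nominal.

For the next films, use 0.4 times the October volumes, so 100 µL becomes 40 µL, or dilute some stock to 10 mg/mL if that makes the volumes awkward. It's worth writing the recipe in micromoles and having the spreadsheet calculate volumes from the bottle concentration. Any other experiments that used this vesicle batch will need the same correction.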